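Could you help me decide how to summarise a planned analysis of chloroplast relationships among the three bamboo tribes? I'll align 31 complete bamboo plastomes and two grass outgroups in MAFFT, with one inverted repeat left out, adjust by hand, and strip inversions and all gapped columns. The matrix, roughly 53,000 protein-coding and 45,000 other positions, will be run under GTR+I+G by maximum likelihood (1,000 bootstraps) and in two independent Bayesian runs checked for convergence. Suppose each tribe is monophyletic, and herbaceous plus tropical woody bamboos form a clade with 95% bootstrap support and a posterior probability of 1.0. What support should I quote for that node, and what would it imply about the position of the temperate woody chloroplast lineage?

The two support values measure different things. The bootstrap describes stability when sites are resampled, whereas the posterior is conditional on the model and readily reaches 1.0 with about 98,000 positions.

One concern is that noncoding sites could favour a different tree. However, the plastome is inherited essentially as one linked unit, so disagreement would mainly reflect misalignment or model error. Removing inversions and gapped columns eliminates much of the doubtful alignment, and substantial saturation is unlikely among these slowly evolving genomes. Residual errors would have to favour one grouping consistently to create this node.

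Faster evolution in herbaceous bamboos could also cause long-branch attraction. That would tend to pull them towards the outgroups and unite the woody tribes, so it is a poor explanation for the supposed result.

The node should therefore be reported as strongly supported, quoting both 95% maximum-likelihood bootstrap support and a posterior probability of 1.0. On the rooted tree, the temperate woody chloroplast lineage is sister to the herbaceous plus tropical woody clade. Woody bamboos are thus paraphyletic in the plastid tree, although their nuclear history need not be the same.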